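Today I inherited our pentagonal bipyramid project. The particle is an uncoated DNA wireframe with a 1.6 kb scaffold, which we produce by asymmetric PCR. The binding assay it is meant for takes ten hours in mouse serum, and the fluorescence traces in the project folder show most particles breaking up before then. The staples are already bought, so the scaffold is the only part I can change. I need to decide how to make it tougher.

The obvious move is to load in as much α-thio-dNTP as the polymerase accepts. That would overshoot, since a 50% mix still makes scaffold but gives badly folded, vulnerable particles. Even 35% harms assembly, and I can't rely on more staple to repair it. I'll aim for the 15–20% sweet spot, mixing 40 µM thio with 160 µM ordinary dNTP for all four bases. That should about double what remains after ten hours. The range is only loosely established, so I'll image the particles and measure serum survival beside an unmodified batch.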